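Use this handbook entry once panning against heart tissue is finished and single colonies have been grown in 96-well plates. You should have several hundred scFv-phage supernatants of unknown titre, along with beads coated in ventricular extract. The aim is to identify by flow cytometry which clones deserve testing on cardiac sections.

1. Incubate 100 µL of supernatant with 40 µL of beads overnight at 4°C to allow binding.
2. **Add mouse anti-pVIII at 1 µg/mL without spinning or washing.** Removing free phage can make high producers look positive, probably because those phage otherwise soak up excess antibody.
3. Shake for one hour, pellet, wash once in PBS and add fluorescent secondary. Enough label survives to reveal binders.
4. Retain clones reading at least twice the scFv-free phage average.

This order has limited validation, so first confirm that it flattens background across control dilutions compared with washing early.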